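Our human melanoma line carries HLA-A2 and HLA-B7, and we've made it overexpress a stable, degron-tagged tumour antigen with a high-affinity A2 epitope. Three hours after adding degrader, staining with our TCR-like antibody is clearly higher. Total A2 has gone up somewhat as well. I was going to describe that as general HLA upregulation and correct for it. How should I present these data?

Hold off on that correction, because the extra A2 may be part of your effect. When peptide supply limits surface class I, degrading one abundant antigen can raise its presenting allotype, and dividing by A2 would understate induction. Stain B7, after checking that it doesn't bind the epitope, and treat antigen-free cells alongside. If only A2 rises, and only with antigen, increased supply is supported. Report background-subtracted complex staining and both totals separately. The precedent comes from one mouse macrophage line, so these controls are needed to establish it in human cells.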